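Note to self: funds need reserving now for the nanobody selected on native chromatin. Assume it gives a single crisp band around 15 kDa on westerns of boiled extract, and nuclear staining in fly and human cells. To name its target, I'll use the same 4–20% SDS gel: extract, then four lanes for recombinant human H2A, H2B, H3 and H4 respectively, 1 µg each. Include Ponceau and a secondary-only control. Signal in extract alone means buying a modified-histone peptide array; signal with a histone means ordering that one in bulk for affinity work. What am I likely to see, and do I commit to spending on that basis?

A band near 15 kDa and nuclear staining in both flies and humans fit a conserved core histone target. One microgram per lane is ample, Ponceau will reveal failed transfer, and the secondary-only control covers detection artefacts. The uncertain step is treating a signal in extract alone as evidence for a modification.

Your nanobody was selected on native chromatin, where histones are folded together in pairs, and nanobodies often favour folded surfaces. An obvious candidate is the exposed H2A–H2B surface, including the acidic patch, which is highly conserved and needs both partners.

Binding to boiled extract might seem to rule that out. However, H2A and H2B are both about 14 kDa and can run almost together on a 4–20% gel. They land on the same small area of membrane, where some can refold and associate as the SDS washes away. A single crisp band could therefore contain a rebuilt two-protein epitope. Your recombinant lanes separate the partners, so none of them could reproduce it.

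I think a band in extract with four blank histone lanes is quite likely, although a linear epitope on one histone remains possible. That pattern could reflect a modification, but it could equally arise from a completely unmodified dimer, in which case a peptide array would tell you nothing. H3 and H4 usually separate better, making that pair less likely, but it is cheap to include.

Reserve the money, but don't tie it to the current rule. On the same gel, add one lane of H2A mixed with H2B and one of H3 mixed with H4, using 1 µg of each protein and boiling them like the extract. If a single histone binds, order it in bulk. If only a mixture binds, buy that pair as a folded complex for the affinity work. If the extract is still the only positive, the array becomes a reasonable purchase, accepting the risk that the target is a histone variant or another small chromatin protein.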